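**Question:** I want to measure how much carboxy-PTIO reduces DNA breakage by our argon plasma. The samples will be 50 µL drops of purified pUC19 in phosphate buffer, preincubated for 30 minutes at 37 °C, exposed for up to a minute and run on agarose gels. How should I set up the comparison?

**Best answer:** Judging a protector by net damage can mislead if it inflicts damage of its own, because that conceals the protection. Carboxy-PTIO alone can give about 60% comet damage in lymphocytes, though results in other systems are mixed and anyone using cells should check theirs. The mechanism is unknown, but the artefact belongs to cells. Your drops contain purified plasmid, with no metabolism, membranes or nucleases, and there the compound can protect almost completely.

Use the ordinary comparison. Run scavenger and matched vehicle through the same time course, choose exposures that leave some supercoiled plasmid, and compare the loss of that band across three independent experiments.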